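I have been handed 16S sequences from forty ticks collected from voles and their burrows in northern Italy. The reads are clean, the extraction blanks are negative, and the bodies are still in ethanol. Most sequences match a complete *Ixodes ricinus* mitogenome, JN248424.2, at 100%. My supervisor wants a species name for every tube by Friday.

That score tells me the sequences agree, but the name is only as good as the record. This mitogenome's 16S region matches *I. acuminatus*, which is plausible in rodent burrows. Tightening my identity cutoff would leave the hit untouched.

First I need to see whether other *I. ricinus* records agree. I will list the local rodent ticks, including synonyms, and collect several independent sequences for each, preferably from identified vouchers. I must note any species lacking 16S, because it cannot appear as a rival hit.

Then I will trim everything to my amplicon, align it and build a bootstrapped maximum-likelihood tree. If the mitogenome and my ticks sit apart from verified *I. ricinus*, I will set that record aside and search again. I do not need to know why it is anomalous to do that.

I also need morphology and COI, which draws on different records, remembering that *I. redikorzevi* is a proposed synonym of *I. acuminatus*. Any tube without agreeing evidence by Friday gets a provisional name, and I keep the tick.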